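A probe proven on one variant of a molecule may be blind to others, so a blank result can conceal plenty of material.

Cell biologists use the protein antithrombin to detect a particular sulfate group on the sugar chain heparan sulfate. It binds only some of the motifs carrying that group. Deleting one sulfate-adding enzyme can therefore abolish binding while leaving most of the modification in place.

Fly geneticists find germ cells with an antibody that recognises the protein Vasa from one species but not from its close relative. In hybrids, early germ cells may detectably express only the relative's version, and occupied parts of the ovary look empty.

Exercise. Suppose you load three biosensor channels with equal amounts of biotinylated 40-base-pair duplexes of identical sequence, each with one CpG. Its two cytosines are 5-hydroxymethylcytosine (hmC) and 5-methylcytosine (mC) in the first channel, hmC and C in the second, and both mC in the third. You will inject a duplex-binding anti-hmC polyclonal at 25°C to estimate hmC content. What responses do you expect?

Solution. One binder is being asked to count the same group in two contexts, and may see only one. Here hmC corresponds to the sulfate, and its pairings to the different motifs or versions of Vasa. Counting bases predicts equal responses in the first two channels, but suspect a clear response in the first and little in either of the others. The second would wrongly be judged nearly free of hmC.

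That direction comes from limited gel-shift evidence, and has no known explanation. An anti-hmC polyclonal can bind hmC/mC and hmC/hmC yet scarcely bind hmC/C or mC/mC. A blank third channel thus doesn't show that mC is irrelevant.

To settle the matter for your lot and instrument, titrate antibody over all three surfaces, adding hmC/hmC, C/C and a single-stranded hmC positive control. Anneal with excess unbiotinylated strand, so that leftover tethered single strands can't mimic duplex binding. If the first two channels differ, estimate hmC content on fully denatured DNA.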